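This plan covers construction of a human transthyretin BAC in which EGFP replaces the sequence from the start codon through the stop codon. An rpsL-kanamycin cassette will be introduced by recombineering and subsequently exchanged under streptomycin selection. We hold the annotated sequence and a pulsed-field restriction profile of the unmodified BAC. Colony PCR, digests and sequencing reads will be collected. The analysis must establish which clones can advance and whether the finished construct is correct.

Before primers are ordered, the cassette will be specified antiparallel to transthyretin. A parallel insertion can fail to give any stable intermediate here, even though the cassette is independently transcribed and absent from the product. The reason is unknown, and the precedent covers only this locus.

**Design.** The upstream 50-base sense arm will be joined to the reverse complement of the cassette's final 24 bases, at its kanamycin end. The reverse-complemented downstream arm will be joined to its first 24 bases, at its promoter end.

**Screening.** No success rate will be assumed. Colonies will be tested in 96-well plates, pairing the upstream flanking primer with an outward-facing kanamycin-end primer, and the downstream flanking primer with an outward-facing promoter-end primer. Double positives will undergo pulsed-field digest analysis.

**Advancement.** Verified DNA will be electroporated into fresh streptomycin-resistant cells, selecting for backbone and cassette, to eliminate unmodified BAC. Only clones retaining the predicted digest and streptomycin sensitivity after regrowth will advance.

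**Final acceptance.** Recombineering functions will be restored and EGFP inserted in the gene's direction. Acceptance requires another retransformation, a correct digest, and sequence across the insert and junctions.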